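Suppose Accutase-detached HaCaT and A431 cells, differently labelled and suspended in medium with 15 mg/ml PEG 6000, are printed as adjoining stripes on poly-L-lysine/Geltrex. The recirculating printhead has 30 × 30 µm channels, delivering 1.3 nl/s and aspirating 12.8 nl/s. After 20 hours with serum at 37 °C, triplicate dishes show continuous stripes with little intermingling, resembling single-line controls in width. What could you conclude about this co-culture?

Channels only about twice a cell's diameter raise the question of whether shear injures the cells during printing. A flow of 1.3 nl/s through 900 µm² gives a mean speed of about 1.4 mm/s. With this dilute PEG solution only modestly more viscous than medium, the wall stress is roughly 0.5 Pa. That is comparable to the stress in ordinary blood vessels and far below what ruptures cells during a brief passage. Aspiration produces about ten times more, but acts mainly on cells being removed.

The outcome agrees with this estimate. Substantial death, whether immediate or over the following hours, would leave gaps or ragged, thinning stripes, yet all three dishes show continuous ones. Their similarity in width to the controls also suggests that neither line is appreciably displacing the other.

You can conclude that the method reproducibly yields a patterned HaCaT/A431 co-culture in which both lines attach and keep their adjoining positions for at least 20 hours, with little mixing and no evident invasion over that period.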